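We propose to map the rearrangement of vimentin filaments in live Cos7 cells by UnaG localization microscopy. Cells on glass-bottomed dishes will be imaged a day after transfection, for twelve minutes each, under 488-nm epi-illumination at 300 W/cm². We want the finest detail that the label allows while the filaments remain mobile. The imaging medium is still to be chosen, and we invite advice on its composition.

The choice matters because one long, intense exposure must both switch the label and spare the cell. Where switching works by oxidation, it is tempting to supply the oxidant freely. Yet faster oxidation ends each burst sooner, and reactive by-products probably damage whatever lives nearby.

An ordinary aerated medium would therefore cost the applicants twice. Rapid oxidation of UnaG's bilirubin would leave many molecules too dim to locate, and the cells could freeze while looking intact, making vimentin seem more static than it is.

I recommend glucose oxidase and catalase together with bilirubin. Although the enzymes remove oxygen, UnaG blinks for over fifteen minutes, with roughly fivefold longer events and more photons in each. The base should be phenol-red-free, high-glucose DMEM containing 2% glucose and 75 mM HEPES, pH 8. Immediately before use, it should receive 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin. Cos7 cells survive this light dose by more than three hours in that buffer. Since survival does not establish normal physiology, the applicants should restore growth medium afterwards and compare intracellular movement in illuminated and unilluminated cells.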